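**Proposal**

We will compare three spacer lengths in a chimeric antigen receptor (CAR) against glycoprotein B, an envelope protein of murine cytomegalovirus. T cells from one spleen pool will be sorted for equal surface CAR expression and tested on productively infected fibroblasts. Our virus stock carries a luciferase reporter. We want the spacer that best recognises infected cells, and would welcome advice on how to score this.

**Review**

Unequal receptor expression is the usual objection to such rankings, but your sorting covers it. My concern is that each well will hold the antigen in two forms, and you care about only one. A readout that responds to both inflates the wanted contribution, most severely where it is smallest. HIV researchers meet this when they estimate particle release from total structural protein in the medium. A drug can raise that total while particle release collapses, probably because unassembled protein escapes and is counted too.

Your equivalent total would be secreted cytokine, with fibroblasts and the particles they shed both offering glycoprotein B. You could select a spacer that responds well to particles and discard the best one for cells.

Free virions can directly activate T cells with a CAR against this protein, so even cytokines that track infection dose cannot settle your choice. Test each construct without fibroblasts, using 50,000 T cells and purified virions at zero and 0.5–8 infectious units per cell for 24 hours, beside irrelevant-CAR and non-transduced controls. Then rank on lysis, on a day when unpermeabilised targets stain for the antigen. Divide supernatant luciferase after six hours of coculture by that from infected wells without T cells, and favour the spacer that most exceeds non-transduced cells.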